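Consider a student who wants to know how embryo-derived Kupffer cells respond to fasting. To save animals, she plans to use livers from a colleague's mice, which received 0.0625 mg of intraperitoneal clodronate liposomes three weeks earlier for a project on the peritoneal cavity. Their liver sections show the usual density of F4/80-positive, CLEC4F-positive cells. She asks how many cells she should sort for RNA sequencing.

Before we discuss yield, ask which cells she would be sorting. Liposomes leave the abdomen in lymph, enter the blood and reach the liver. Even this small dose kills most Kupffer cells within a day. Monocytes fill the vacancies and come to express both of her markers, so her sections could look normal with few of the original cells left.

She should run flow cytometry on treated and untreated livers. She gates F4/80-high, CD11b-intermediate cells, leaving TIM4 out of that gate because new arrivals initially lack it. Then she records the total and the proportion expressing TIM4. A normal total with a lower proportion means replacement.

Could she just sort the positive cells? That would not guarantee their origin, because recruits gradually acquire TIM4. She would need fate mapping to be sure.

So, for a question about embryo-derived cells, she should use mice that never received clodronate and estimate her yield from a pilot sort of those. Otherwise, she may largely be sequencing the fasting response of recent monocyte descendants.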